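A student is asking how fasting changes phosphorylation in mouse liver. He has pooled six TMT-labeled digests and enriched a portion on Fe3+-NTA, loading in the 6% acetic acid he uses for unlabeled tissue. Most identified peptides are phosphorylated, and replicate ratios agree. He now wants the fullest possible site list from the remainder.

Switch the loading solution to 0.5% acetic acid in water, at roughly pH 3.

**Why change a working buffer?** Conditions that retain unlabeled phosphopeptides can let labeled ones through, on both Fe3+-NTA and TiO2.

**Don't his results exclude that?** No. Purity describes only what was caught, and ratios survive because all channels are lost together.

**How can he verify the benefit in liver, where it is unconfirmed?** He should try both buffers on equal labeled aliquots, then dry, desalt and mildly re-enrich each flow-through with its washes. First-eluate peak area divided by the sum from both eluates estimates recovery, though optimistically.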